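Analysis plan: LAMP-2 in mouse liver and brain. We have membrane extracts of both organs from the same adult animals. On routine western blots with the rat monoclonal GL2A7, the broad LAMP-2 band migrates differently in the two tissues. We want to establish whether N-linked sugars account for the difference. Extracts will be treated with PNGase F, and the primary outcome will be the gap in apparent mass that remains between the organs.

The primary outcome will be measured with an antibody shown to bind deglycosylated mouse LAMP-2. Our routine clone is expected to give no signal after PNGase F, and two empty lanes cannot show whether bands have converged.

1. We will qualify the antibody before using study samples. The first candidate will target the unglycosylated cytoplasmic tail. Because tails differ among isoforms, we will confirm that its isoform occurs in both organs and shows the original mobility difference. GL2A7 will be tested alongside it, since evidence for the signal loss is limited and laboratories do not all agree.

2. We will predict the product's mass as the number of residues in the mature chain multiplied by 0.11 kDa, with some allowance for O-glycans. Gels must resolve both this product, at roughly 40-50 kDa, and the untreated protein, typically near 100-110 kDa.

3. Each extract will be divided into a digest and a mock. Both will undergo the same denaturation and incubation, with enzyme omitted from the mock, and will run in adjacent lanes.

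4. The same reactions will be probed for LAMP-1 with C54H11. We will accept a digest only if this control gives a strong, shifted band. Disappearance of GL2A7 staining will not count as proof of complete digestion.

5. Any blank lane will be classified through its controls. An intact mock with shifted LAMP-1 suggests lost recognition, which the independent LAMP-2 antibody must confirm. A blank mock will prompt a review of handling and proteolysis. Blanks will never be entered as zero abundance.

6. For each animal, we will calculate the liver-minus-brain difference in apparent mass in mock and digested lanes, using the qualified antibody throughout. A gap that closes will support differing N-glycosylation. A gap that persists after complete digestion will suggest another contribution, such as O-glycans.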